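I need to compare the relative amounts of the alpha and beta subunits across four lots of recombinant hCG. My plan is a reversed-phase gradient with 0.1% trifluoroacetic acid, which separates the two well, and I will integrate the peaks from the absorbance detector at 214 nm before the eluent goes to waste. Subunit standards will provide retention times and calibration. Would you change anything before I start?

Your measurement ends at an absorbance detector, and that settles the choice of acid. You are measuring light absorbed in solution, so no gas-phase ions are involved.

Trifluoroacetic acid (TFA) does cause trouble when intact hCG goes into a mass spectrometer. Its adducts spread each glycoform over several masses and crowd the spectrum. On an Orbitrap, you would compare minimum-energy All Ion Fragmentation and in-source dissociation against no dissociation, while watching for glycan loss. If adducts still interfered, you might keep All Ion Fragmentation and move to 0.05% difluoroacetic acid.

Those adducts play no part in a UV peak area. What your result depends on is good separation, which TFA already gives you. With 0.05% difluoroacetic acid the subunits partly co-elute, so you would make integration harder to fix a problem that you don't have.

Run a blank and your standards, then inject the four lots under identical conditions. Convert each subunit's area to an amount with its own calibration, and compare the ratios. Keep the 0.1% TFA and go ahead as planned.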